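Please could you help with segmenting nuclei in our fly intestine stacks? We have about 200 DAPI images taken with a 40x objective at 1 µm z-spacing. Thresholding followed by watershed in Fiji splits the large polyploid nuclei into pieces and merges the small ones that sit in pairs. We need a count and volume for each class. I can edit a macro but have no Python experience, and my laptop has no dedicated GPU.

Stay in Fiji and segment in two passes, one per size class, using a seeded 3D watershed. The standard watershed works in 2D with no size setting, so it can't suit both populations. Enable the IJPB-plugins update site for MorphoLibJ, which needs no GPU and is macro-recordable.

Check the voxel calibration and measure a few nuclei of each class to adjust these starting values. Make a mask with a light blur of about 0.3 µm, an Otsu threshold and hole filling, since holes in polyploid nuclei cause false splits. Gaussian Blur 3D takes pixels, so convert separately for xy and z.

For the large nuclei, blur a copy of the original with a sigma of 1.5 to 2 µm, find extended maxima in 3D, and label them as seeds. Run Marker-controlled Watershed on the inverted blurred image within your mask, raising the maxima tolerance until each large nucleus has one seed. Keep objects bigger than a merged small pair and remove them from the mask. Repeat on the remainder with a sigma near 0.5 to 0.8 µm to separate the pairs. Analyze Regions 3D then gives one row per nucleus, with its volume.

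If uneven staining spoils the mask, train Labkit on nucleus, background and boundary classes. If pairs still merge, try the StarDist plugin, which runs on a CPU. It is 2D only, so link slices through TrackMate by treating z as time, and downscale if large nuclei fragment. Installation can be awkward on Apple Silicon Macs.

Tune on five varied stacks, check against hand counts in five others, then batch with fixed settings and save the label images for inspection. Crop to one epithelial layer and exclude cut nuclei from volume measurements. At 1 µm spacing, small nuclei span only a few slices, so their volumes will be approximate. That class also includes both progenitors and enteroendocrine cells, which DAPI alone can't reliably distinguish.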